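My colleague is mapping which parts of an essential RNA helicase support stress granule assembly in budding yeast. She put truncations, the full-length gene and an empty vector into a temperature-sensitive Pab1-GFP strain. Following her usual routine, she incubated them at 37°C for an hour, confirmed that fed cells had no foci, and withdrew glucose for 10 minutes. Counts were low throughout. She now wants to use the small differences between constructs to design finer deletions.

These counts cannot guide deletions yet. The hour of heating can block starvation-induced granules even with functional helicase, and foci-free fed cells do not exclude that. She should repeat with roughly 10 minutes in prewarmed 37°C medium before the warm glucose washout, or try an hour at 33°C if inactivation is slow. Because these timings are only lightly tested, she should first verify that the full-length construct responds almost as well shifted as unshifted in her medium. If it does not, she should cut the heating further and leave starvation at 10 minutes.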